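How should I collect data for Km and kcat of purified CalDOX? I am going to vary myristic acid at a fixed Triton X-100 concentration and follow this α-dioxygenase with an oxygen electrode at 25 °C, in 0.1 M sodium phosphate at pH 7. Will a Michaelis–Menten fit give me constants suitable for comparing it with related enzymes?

Switch to 0.1 M Tris–HCl at pH 7 before collecting anything. Purified CalDOX is much less active in 0.1 M sodium phosphate at that pH, so even an excellent fit would describe an enzyme held back by its assay conditions.

Confirm the reaction pH, as Tris buffers weakly at 7, and keep detergent and temperature fixed. Fit initial rates to v = Vmax[S]/(Km + [S]), then divide Vmax by the active-site concentration for kcat. Run the whole substrate series in Tris and report apparent constants with the buffer and detergent stated.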